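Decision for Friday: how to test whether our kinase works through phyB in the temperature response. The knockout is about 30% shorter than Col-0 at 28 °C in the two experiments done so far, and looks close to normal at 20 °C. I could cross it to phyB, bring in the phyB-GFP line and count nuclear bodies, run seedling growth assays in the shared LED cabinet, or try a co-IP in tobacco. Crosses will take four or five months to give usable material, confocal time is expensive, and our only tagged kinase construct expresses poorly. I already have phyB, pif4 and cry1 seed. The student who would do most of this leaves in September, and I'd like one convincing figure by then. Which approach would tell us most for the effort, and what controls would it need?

I'd give the student the growth assays and start the phyB cross now. The assays are your surest figure by September and can show whether the defect behaves like altered phyB signalling, but claiming that the kinase works through phyB will need the double mutant.

1. Compare Col-0, the knockout, phyB and pif4 at 20 and 28 °C. The phyB mutant shows loss of the sensor, and pif4 shows an impaired response. In continuous red, expect phyB to barely respond and pif4 to keep part of its response. Add a second kinase allele or complemented line if you can, to tie the phenotype to your gene.
2. Use your existing white light conditions, darkness, and continuous red at about 10 and 40 µmol/m²/s. Red at 10 is the main test, as it gives a strong response without cryptochrome interference. Add blue at about 20, with cry1 as its control, if the cabinet allows.
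3. Use matched seed batches, stratify for three days and trigger germination with a few hours of light, then grow for four days at each temperature. In white light, keep your existing schedule and intensity together, since changing either can shrink Col-0's response or alter how mutants compare with it. Check that the knockout germinates on time.
4. Run three independent experiments with at least 30 seedlings per group across mixed-genotype plates, then test the genotype by temperature interaction on log lengths, accounting for run and plate. Allow about two months, book the cabinet now, pilot Col-0 in it and log plate temperatures.

A defect in red that disappears in darkness and is weaker in blue would support phyB signalling. One present everywhere, including darkness, suggests a more general growth role.

The cross suits your phenotype, because a short mutant and a long one give distinct predictions. If the double matches phyB, the kinase's effect requires phyB, whereas a similar proportional shortening suggests it acts downstream or in parallel. Include a condition where phyB isn't near its maximum length, and genotype the tall F2 seedlings to save work. If the seed arrives by July, this becomes the main panel.

Nuclear bodies become worth the confocal cost once the genetics points to phyB. I'd leave the co-IP until the construct expresses better, as a negative would tell you nothing.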